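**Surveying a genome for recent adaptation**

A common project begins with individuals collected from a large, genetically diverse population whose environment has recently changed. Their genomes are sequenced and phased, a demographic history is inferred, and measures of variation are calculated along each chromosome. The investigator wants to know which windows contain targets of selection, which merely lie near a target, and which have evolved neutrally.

Some favored alleles will still be spreading. A classifier trained only on completed sweeps usually labels a partial hard sweep as linked, and seldom as soft, even when it is perfectly centered. The likely reason is that one frequent haplotype among diverse others resembles a completed sweep's flank.

Train on nine classes: neutral, completed hard, completed soft, partial hard, partial soft, and a linked counterpart for each sweep type. Simulate about 2,000 regions per class under the inferred history, drawing partial sweeps' final frequencies uniformly from 0.20 to 0.99 and soft sweeps' starting frequencies up to 0.20. Place selection in the middle of 11 subwindows, or in a random flank for linked classes.

Reproduce the data's missing sites and mispolarization. Normalize diversity, frequency-spectrum, linkage, iHS, and SAFE summaries across subwindows, group related rows, and train a convolutional network.

Expect to recover most partial hard sweeps at little cost to the original classes. Partial soft sweeps remain harder. Findings differ among laboratories, so compare five-class and nine-class confusion matrices on your own held-out simulations.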